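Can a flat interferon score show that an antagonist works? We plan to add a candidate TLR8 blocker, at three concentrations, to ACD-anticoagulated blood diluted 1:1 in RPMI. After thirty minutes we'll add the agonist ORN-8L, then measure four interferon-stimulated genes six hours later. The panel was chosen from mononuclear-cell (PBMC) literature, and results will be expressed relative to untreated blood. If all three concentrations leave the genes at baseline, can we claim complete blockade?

Best answer. You would be reading meaning into the absence of a response that you know about only from another preparation. Responses of isolated cells don't always carry over to the fluid those cells came from, and if the signal never appears, an inert compound looks like a perfect inhibitor. Your ORN-8L may leave these genes flat by itself, so you risk advancing a blocker that does nothing.

In ACD blood at six hours, ORN-8L and CpG-C, which are oligonucleotides, can drive mainly IL-1/NF-κB genes with no evident interferon signature. The small molecules R837 and R848 do drive interferon genes in that assay. Nobody has established why, and experience differs among labs, so find out what happens in your hands.

Titrate ORN-8L without blocker in blood and PBMCs from the same donors, with R848 and recombinant IFN-α as controls. Measure IL1B, IL6, TNF and NFKBIA as a separate set. If only that set responds in blood, exclude endotoxin and establish TLR8 dependence before using it as your readout. Then include an agonist-only well for every donor, and claim inhibition only for genes that rise in that well.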